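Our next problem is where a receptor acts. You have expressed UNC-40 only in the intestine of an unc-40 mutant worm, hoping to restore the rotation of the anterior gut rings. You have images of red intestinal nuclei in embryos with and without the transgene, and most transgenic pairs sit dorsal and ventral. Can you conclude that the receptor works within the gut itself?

You cannot yet, because even unrescued mutants, whose int3 and int4 almost never turn, can place their nuclei that way. Rescue has to be read from cell outlines.

Give both groups intestinal and general membrane labels, and view transverse sections at around 420 minutes. If the two borders between partner cells still lie at the dorsal and ventral midlines, that ring failed. If both have advanced the same way, placing one cell above the other, it turned. Film from before rotation too, since true rescue sends the right cell dorsally. Only then compare rescue frequencies.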